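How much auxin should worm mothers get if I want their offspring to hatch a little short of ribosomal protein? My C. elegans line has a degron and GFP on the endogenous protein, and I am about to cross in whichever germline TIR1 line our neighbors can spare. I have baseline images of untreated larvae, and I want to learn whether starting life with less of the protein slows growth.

Ask which promoter that spare line uses before thinking about dose. With *gld-1p*, hatchling levels can stay normal even at 1 mM auxin, so a dose series may get you nowhere. Cross in *sun-1p::TIR1*, which acts in the germline and early embryo, and give mothers 250 µM for 24 hours from L4 at 25°C. Expect only 10-15% less protein, enough to slow growth until levels recover during L1, so measure early. This advice rests on RPS-26 alone, so check your hatchlings' GFP per body area against untreated controls.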